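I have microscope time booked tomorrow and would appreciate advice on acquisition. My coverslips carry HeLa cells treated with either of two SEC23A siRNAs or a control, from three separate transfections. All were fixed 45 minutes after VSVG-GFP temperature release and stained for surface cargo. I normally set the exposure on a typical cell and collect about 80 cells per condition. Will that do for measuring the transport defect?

Set exposure on the brightest healthy cells instead, and collect about 500 cells per condition and replicate. SEC23A loss shows mostly at heavy cargo loads, probably because SEC23B manages lighter ones. Saturating, discarding or pooling bright cells can therefore conceal it.

Let the brightest fifth of each replicate's controls define high expression, halve the rest, and classify knockdown cells identically. Compare median background-corrected surface/total ratios within each class and report all three, naming high as primary beforehand. Tentatively, expect about 30% inhibition there and 10% elsewhere. Check that your conclusion survives moving the boundary.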